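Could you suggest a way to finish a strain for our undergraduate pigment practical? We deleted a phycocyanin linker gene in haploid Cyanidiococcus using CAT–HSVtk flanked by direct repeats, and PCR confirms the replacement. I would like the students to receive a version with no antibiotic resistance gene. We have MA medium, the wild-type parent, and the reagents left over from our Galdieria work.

Buy floxuridine (5-fluoro-2′-deoxyuridine, or 5-FdU), even if those leftovers include ganciclovir. Ganciclovir works in Galdieria, but Cyanidiococcus carrying your cassette keeps dividing in it and can crowd out the rare cells that have lost the marker.

Grow your strain in chloramphenicol-free MA with 10 µg/mL 5-FdU. Because this dose comes from a single background, include wild type and untreated cultures of both. After a week, the drug should have killed most cassette carriers while sparing wild type. Keep that unpromising flask until growth returns near day 21, then verify clones by PCR and restored chloramphenicol sensitivity.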